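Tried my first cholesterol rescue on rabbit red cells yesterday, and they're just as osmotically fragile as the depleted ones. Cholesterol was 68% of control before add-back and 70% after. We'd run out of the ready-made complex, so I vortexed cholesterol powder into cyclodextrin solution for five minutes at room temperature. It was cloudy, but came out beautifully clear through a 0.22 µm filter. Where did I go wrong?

Your cholesterol stayed on the filter. Five minutes of vortexing complexes very little, so the cells received nearly empty cyclodextrin.

For 10 mL, dry about 2.4 mg of cholesterol from chloroform into a thin film in glass. Add 66 mg of methyl-β-cyclodextrin in isotonic buffer (5 mM, roughly 8:1 cyclodextrin to cholesterol), bath-sonicate for a few minutes and shake overnight at 37 °C. Filter just before use, and assay the filtrate, expecting roughly 0.3 to 0.6 mM cholesterol.

Incubate freshly depleted cells at about 5% haematocrit and 37 °C, sampling at 30, 60 and 120 minutes because you can overshoot. Wash three times, then confirm that cholesterol has recovered before testing fragility. If it is still low, repeat with fresh complex.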